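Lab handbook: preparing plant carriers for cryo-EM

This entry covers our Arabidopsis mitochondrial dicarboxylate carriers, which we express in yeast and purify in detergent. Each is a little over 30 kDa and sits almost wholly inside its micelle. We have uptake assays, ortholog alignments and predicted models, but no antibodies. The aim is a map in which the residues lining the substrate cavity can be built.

1. Try epitope grafting before BRIL, whose junctions can bend and blur the target.
2. Confirm that the helix 4–5 loop is dispensable and matches uncoupling protein 1 in length, because that relative has a nanobody against this loop.
3. Transplant the donor loop and its supporting residues without linkers, because rigidity matters most.
4. Adapt the nanobody's framework to bind the universal Fab NabFab, then add NabFab and its elbow-stiffening nanobody to provide mass for alignment.
5. Check uptake and the carrier's own helix density, because success on one carrier guarantees nothing for ours.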